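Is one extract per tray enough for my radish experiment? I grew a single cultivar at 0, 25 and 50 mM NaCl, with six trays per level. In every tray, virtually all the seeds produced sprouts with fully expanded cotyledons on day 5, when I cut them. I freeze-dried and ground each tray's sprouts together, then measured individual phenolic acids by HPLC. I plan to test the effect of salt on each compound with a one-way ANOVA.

A tray's extract averages its sprouts, weighted by their dry mass. That average can mislead when some sprouts reach harvest stage about a week after others, because early and late groups may differ in both phenolics and salt response, and salt may shift their proportions. Such groups need separate sampling and a cohort factor in the model.

Your radishes were all ready on day 5 at every dose, so there are no cohorts to separate. Keep one extract per tray and run your ANOVA, with six replicates per level and the usual residual checks.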